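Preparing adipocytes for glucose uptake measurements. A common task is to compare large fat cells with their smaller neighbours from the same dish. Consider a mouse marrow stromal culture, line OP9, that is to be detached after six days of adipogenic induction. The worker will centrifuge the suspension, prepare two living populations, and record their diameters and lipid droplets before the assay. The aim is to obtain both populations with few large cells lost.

Begin by establishing which fraction contains the adipocytes. Experience with fat tissue suggests taking the surface and regarding the sediment as progenitors. In this culture, that throws the adipocytes away. No floating layer is expected, and the pellet contains every stage, from about 7 to 40 µm. Human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures, by contrast, yield floating adipocytes. Why preparations differ is unknown.

Because the OP9 description is qualitative, verify it locally. Set aside a well-mixed aliquot and centrifuge another in the normal way. Inspect the surface, the liquid beneath and the pellet for cells with both a nucleus and abundant lipid. A shortfall in numbers or large sizes relative to the unspun aliquot signals a loss. Harvest and wash any floating layer, save any pellet containing adipocytes, and keep both if the cells divide between them.

Next, separate the pelleted cells by size. Conventional fluorescence sorting is costly here: as a rough estimate, half the large cells are lost with a 100 µm nozzle at 10 psi. Deterministic lateral displacement, which diverts large cells through a micropillar array, loses less than about a tenth.

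An array with a one-fifteenth row shift and a fabricated gap of 42 µm, designed as 36.7 µm, divides OP9 cells at 19 µm with high purity by size. Calibrate it with the cells to be used. Suspend them in medium containing 16% Optiprep, filter, and keep the input stirred. Allow for making a custom chip and for a modest decline in viability over three hours, which waiting, unsorted cells also suffer.

Finally, spin gently to reconcentrate the outputs, which emerge diluted about fortyfold. Assess maturity from size and droplet appearance together, as many small cells are lipid-positive. For this assay, prepare both populations from the size-sorted pellet.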